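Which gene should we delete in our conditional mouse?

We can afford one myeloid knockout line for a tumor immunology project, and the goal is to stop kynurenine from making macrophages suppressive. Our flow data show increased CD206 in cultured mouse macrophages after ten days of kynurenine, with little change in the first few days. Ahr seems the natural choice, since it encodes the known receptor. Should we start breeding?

Best answer: Choosing Ahr now would treat the molecule you added as the molecule that acted, and could cost you a year of breeding. Macrophages process kynurenine through kynurenine 3-monooxygenase (KMO), kynureninase and 3-hydroxyanthranilate dioxygenase to yield quinolinate. With a ten-day lag, that product is the leading suspect. You can settle this in culture first.

Start with a time course of vehicle, kynurenine, quinolinate and NAD+, matching the metabolites at a tissue-relevant dose such as 20 µM. Quinolinate should raise CD206 days earlier if it is the mediator. NAD+ lies further along and is expected to be inactive.

Follow labeled kynurenine into cellular and secreted quinolinate by mass spectrometry, and let that timing set your harvests. Examine your tumor line separately, then put its conditioned medium on macrophages, because one cell may supply what the other converts.

Now do the experiment that should determine your purchase. Repeat vehicle, kynurenine and quinolinate with and without the KMO inhibitor UPF648, checking that it really lowers quinolinate. You are looking for kynurenine to fail while added quinolinate bypasses the block.

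Since your goal is relieving suppression, test those macrophages against CD8 T cells too. Titrate from about five T cells per macrophage until untreated macrophages barely affect proliferation.

Finally, ask whether an NMDA receptor agonist copies quinolinate with little additive effect, and whether antagonism or knockdown cancels the response. The proposed chain continues through Foxo1 phosphorylation and loss to release of PPARγ, so check those as well.

If the bypass works for both marker and function, kynureninase is a defensible target. Conversion has drug and genetic support, whereas the receptor is less certain, and both rest largely on small mouse culture experiments. AhR may still play a part. If your cells make no quinolinate or respond through a verified block, reconsider it along with other kynurenine branches.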